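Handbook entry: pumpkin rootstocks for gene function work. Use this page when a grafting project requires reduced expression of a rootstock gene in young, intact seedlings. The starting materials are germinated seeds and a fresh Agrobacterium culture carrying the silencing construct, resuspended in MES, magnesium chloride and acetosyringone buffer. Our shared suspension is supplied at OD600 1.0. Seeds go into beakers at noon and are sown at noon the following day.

Noon-to-noon contact is prolonged exposure, for which the shared suspension is probably too concentrated.

1. Mix 40 mL of suspension with 60 mL of buffer to reach OD600 0.4. Using it undiluted can reduce silencing severalfold.
2. Simply soak and sow. Vacuum, surfactant and cysteine may be unnecessary once density is right.
3. For each new cultivar, test 0.2 to 1.0 in steps of 0.2, with replicates and matching empty-vector controls. Although 0.4 works in pumpkin, it is not a proven optimum.
4. Adopt whichever gives the most usable silenced plants per treated seed, so that deaths count too.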